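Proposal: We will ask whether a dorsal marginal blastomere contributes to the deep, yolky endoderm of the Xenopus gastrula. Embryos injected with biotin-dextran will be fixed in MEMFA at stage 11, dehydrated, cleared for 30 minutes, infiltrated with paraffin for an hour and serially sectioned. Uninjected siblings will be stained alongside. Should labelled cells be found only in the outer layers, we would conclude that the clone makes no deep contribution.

Review: Background staining is the obvious objection, and the uninjected siblings answer it.

However, the claim rests on finding nothing in the most tightly packed region. Such regions may lag behind during changes of solvent, embed badly and be lost selectively on cutting. Here, yolk probably retains alcohol after so brief a clearing, which would exclude wax. If the centre drops out, its labelled cells go too, and the clone will look more superficial than it is.

I recommend 12–16 hours in pure xylene, after an hour each in absolute ethanol and isopropanol, and then one hour in paraffin at 65°C. Although this goes against the customary caution about brittleness, one laboratory reports that it improves sectioning of yolky stages, and biotin-dextran survives it. Verify on spare embryos that the vegetal mass stays put, and count an absence of label only where the deep tissue is present.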